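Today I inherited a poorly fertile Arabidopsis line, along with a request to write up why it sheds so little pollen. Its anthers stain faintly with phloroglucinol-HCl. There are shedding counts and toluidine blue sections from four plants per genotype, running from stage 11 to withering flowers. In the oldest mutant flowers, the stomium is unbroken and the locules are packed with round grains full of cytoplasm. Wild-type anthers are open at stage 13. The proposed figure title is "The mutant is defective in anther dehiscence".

Does that title depend on the colour? I would worry if it did, because anthers that barely react with phloroglucinol can still open normally and shed little because their pollen has aborted. That ambiguity arises when nobody has looked inside. Here the sections show filled grains behind an unbroken stomium, well after wild type has opened. This is direct evidence of failed dehiscence, so I will keep the title and assemble the figure in the ordinary way.

First, I will arrange mutant and wild-type sections side by side at stages 11, 12 and 13, at the same magnification. I will add the withering flowers, since they show that the anthers remain shut beyond the time when pollen is needed.

Second, I will score the septum and stomium as intact or open in each sectioned anther. The septum should be open at stage 12 and the stomium at stage 13, so this will let me say where the process stalls.

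Third, I will divide open anthers by anthers scored for each plant and stage. I have four biological replicates per genotype, however many sections were cut, and I will plot all four values.

Fourth, I will put the shedding counts next to a close view of a full, closed locule, so that the reader can see where the pollen has stayed.

Fifth, I will add the phloroglucinol photographs, with a legend saying that the weak reaction suggests altered lignin content or composition. The title does not depend on which of those has changed.

Finally, I will write the conclusion: "Mutant anthers remain closed and retain their pollen, so failed dehiscence accounts for the low pollen release." The slides I already have support that sentence, and I can start drafting this afternoon.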